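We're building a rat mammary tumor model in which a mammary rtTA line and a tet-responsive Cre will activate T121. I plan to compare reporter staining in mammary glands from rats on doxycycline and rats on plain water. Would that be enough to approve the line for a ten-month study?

No, because a clean target organ can conceal recombination elsewhere. Pax8rtTA;TetOCre mice recombine in thymic epithelium without doxycycline, which probably accounts for their lethal thymic overgrowth with T121. That finding belongs to that mouse driver, so your rats need their own test.

From treated and never-treated reporters, section mammary gland, thymus and other organs where blocking RB could be dangerous. Co-stain epithelium and include Cre-negative reporter controls. If thymic epithelium is labeled, pilot T121 rats on and off drug, checking breathing and thymus weight against Cre-negative littermates through your endpoint.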